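Aminooxyacetate is meant to reveal how much hydrogen sulfide a particular enzyme makes. In bacterial cultures it can actually increase the gas, probably because it also inhibits related enzymes that consume sulfide while other producers carry on.

Now take GsMTx-4, used to measure what force-sensitive channels contribute to blood clots. It also inhibits a platelet receptor that helps clots grow, so those channels can get too much credit. In each case, two effects arrive under one label.

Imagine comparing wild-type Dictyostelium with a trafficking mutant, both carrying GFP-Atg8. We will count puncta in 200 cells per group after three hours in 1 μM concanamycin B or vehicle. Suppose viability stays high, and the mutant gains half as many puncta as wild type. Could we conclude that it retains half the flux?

We again have a single drug and a total with several possible sources. Concanamycin is our blocker, and labelled aggregates or other membranes are the possible second contributors. Counts can change without autophagy by two hours, probably through side effects. If those add puncta, a severely defective mutant could look half competent.

With platelets you can disable the known second target. Here you must remove autophagy itself. Run an atg1 knockout with the same reporter alongside wild type, with drug and vehicle, at 30, 60, 90 and 120 minutes. Wild-type accumulation, with lysosomes impaired, marks your earliest time. The onset of a knockout response marks your latest. Repeat the comparison between those limits, accepting an incomplete block.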